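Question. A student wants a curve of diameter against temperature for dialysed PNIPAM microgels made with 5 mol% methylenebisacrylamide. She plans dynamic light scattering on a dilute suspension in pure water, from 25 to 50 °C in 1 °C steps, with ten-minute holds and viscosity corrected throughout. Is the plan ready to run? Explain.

Model answer. Stepping slowly through a transition presumes that size is independent of the route taken. That can fail when a material reorganises into long-lived structures. Uncrosslinked PNIPAM particles, for example, finish smaller when heated faster, possibly because more globules nucleate, so their reduction is measured by a jump at a reported rate.

Such behaviour appears to need chains that can part company and regroup. Methylenebisacrylamide, however, is a crosslinker, making each of these particles a covalent network. It expels water on warming and settles to an equilibrium size well within the hold.

The plan is ready. She should run the steps as written and plot the diameter at each temperature.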